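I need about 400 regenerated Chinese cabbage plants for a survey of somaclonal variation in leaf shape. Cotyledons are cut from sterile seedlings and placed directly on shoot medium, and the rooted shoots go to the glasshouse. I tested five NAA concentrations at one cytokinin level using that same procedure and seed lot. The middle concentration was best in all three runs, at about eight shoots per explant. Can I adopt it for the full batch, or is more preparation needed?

Yes, adopt it. A hormone optimum becomes misleading when it is found on uninfected explants and then used after Agrobacterium inoculation. Infection suppresses shoot formation and raises the need for NAA. In that setting, you would retune on infected tissue and germinate the donors on 50 µM tenoxicam.

Your cotyledons go directly from sterile seedlings to shoot medium, so there is no infection to compensate for. The tissue you tested matches the tissue you will use, and you have no reason to add tenoxicam or extra auxin.

Germinate the same seed lot on your normal medium, cut at the same seedling age, and keep the lighting and plate density unchanged. Calculate the explants needed as target plants divided by the product of shoots per explant and the fraction surviving rooting and transfer. If you allow for half surviving, that is 400 ÷ (8 × 0.5), or 100 explants.

Label every shoot with its source, since shoots from one cotyledon may share a variant. Grow some seed-raised plants beside them as your baseline for leaf shape.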